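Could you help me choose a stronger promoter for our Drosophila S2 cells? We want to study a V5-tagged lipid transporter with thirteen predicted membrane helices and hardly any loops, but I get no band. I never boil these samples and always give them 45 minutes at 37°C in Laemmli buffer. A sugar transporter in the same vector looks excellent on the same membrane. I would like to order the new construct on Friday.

Your only negative result comes from a sample warmed to 37°C. That can be enough to hide such a hydrophobic protein, probably by aggregation, however well the sugar transporter behaves. Before ordering, treat a fresh pellet with DNase I, add an equal volume of room-temperature 2× Laemmli buffer, and divide it. Hold one half on the bench and the other at 37°C for 45 minutes. Blot equal amounts with matched untagged controls and a long exposure. Nobody knows how often this helps, but a specific band could make recloning unnecessary.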